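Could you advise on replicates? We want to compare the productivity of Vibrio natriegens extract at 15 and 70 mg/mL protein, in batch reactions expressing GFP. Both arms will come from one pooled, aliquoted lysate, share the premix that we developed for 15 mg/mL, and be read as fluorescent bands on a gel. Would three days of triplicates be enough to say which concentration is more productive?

Variation between lysate preparations is the usual headache, but your single pool removes it from this comparison.

What matters more is that both arms use conditions tailored to one of them. If the best conditions move with the variable under test, the other arm is handicapped every time, and replication only measures the handicap more precisely.

That happens in E. coli extract, where dense reactions can do much worse than dilute ones at the customary nucleoside triphosphate (NTP) level. Its cause isn't established, and I can't promise that your organism does the same. I would suspect, though, that your design understates what 70 mg/mL can do.

Spend your first day finding out. In E. coli the NTP optimum increases with extract, and a two- to threefold dose restores much of the missing yield, although high doses inhibit dilute reactions. Run each of your concentrations at one, two and three times your present NTPs, extending toward six if the curve hasn't levelled. A shared effect should appear as a higher optimum in the dense arm. Retune magnesium for each arm, since nucleotides bind it. Then run your three days of triplicates, with each concentration at its own best NTP level.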